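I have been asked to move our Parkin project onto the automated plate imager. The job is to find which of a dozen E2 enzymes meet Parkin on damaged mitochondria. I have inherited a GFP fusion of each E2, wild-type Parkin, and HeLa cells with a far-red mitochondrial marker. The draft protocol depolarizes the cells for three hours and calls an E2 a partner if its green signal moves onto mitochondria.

My main worry is that a true partner can stay diffuse in this design. An E2 binds briefly, hands over its ubiquitin and leaves. Photographing more wells will not make it stay, so I need different constructs.

Parkin C431A blocks the handover. With GFP or HA it recruits poorly, since it cannot lay down ubiquitin for PINK1 to turn into more docking sites. A self-associating tag, even dimeric GST, gets around this, probably because each molecule bound to scarce phospho-ubiquitin brings others along. If I make the E2 multivalent as well, many weak contacts can hold a visible focus together.

1. I will coexpress oligomeric Ash-Parkin C431A with each E2 fused to tetrameric Azami-Green.
2. I will keep each E2's catalytic cysteine, because loaded ubiquitin stabilizes binding. I will remove transmembrane anchors, which can distort organelles in these fusions.
3. I will confirm by staining that the bait reaches mitochondria and that its A320R version, defective in phospho-ubiquitin binding, does not. This behavior is known from overexpression in one cell line, so I want to see it on our plates.
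4. Each plate will include vehicle wells, Azami-Green alone, and UBE2L3 beside its binding-defective F63R mutant.
5. I will image before and after depolarization, since some fusions are nuclear or punctate from the start.
6. For each cell, the software will divide green intensity inside the mitochondrial mask by total green intensity. I will look for a rise beyond the controls, using over 100 cells per condition in each of three experiments.
7. For each hit, I will verify ubiquitin loading, then test ubiquitination of isolated damaged mitochondria with active Parkin across tenfold enzyme dilutions.

Until that last step is done, I will call the hits binders, because some recruited E2s support little ubiquitination.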